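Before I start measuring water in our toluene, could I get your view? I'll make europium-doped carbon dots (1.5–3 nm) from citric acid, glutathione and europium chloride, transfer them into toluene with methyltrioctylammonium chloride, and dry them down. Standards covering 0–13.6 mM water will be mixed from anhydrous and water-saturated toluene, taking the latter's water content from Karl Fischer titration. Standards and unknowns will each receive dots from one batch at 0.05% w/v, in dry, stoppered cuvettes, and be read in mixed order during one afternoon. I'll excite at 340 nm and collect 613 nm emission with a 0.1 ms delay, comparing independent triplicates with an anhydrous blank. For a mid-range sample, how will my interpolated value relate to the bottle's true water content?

Your interpolated value should match the bottle's true water content, within the calibration scatter and the uncertainty of the Karl Fischer value.

Water coordinating to europium quenches its 613 nm emission through O–H vibrations, and the 0.1 ms delay removes the dots' nanosecond fluorescence. Standards and unknowns contain the same dots at the same loading in the same solvent, so equal water concentrations should give equal quenching. A mid-range sample, around 7 mM, is also well bracketed by your standards.

Could the dots settle or fade enough to mimic extra water? Particles of 1.5–3 nm will not settle appreciably, their surfactant coating discourages aggregation, and brief readings deliver little light for bleaching. To bias the answer, any ageing would have to affect the unknowns differently from the standards. With one batch read in mixed order over one afternoon, slow drift is shared and would mostly add a little scatter.

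So I would go ahead, fit the response relative to the blank against water concentration, and report the triplicate mean with its calibration uncertainty.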